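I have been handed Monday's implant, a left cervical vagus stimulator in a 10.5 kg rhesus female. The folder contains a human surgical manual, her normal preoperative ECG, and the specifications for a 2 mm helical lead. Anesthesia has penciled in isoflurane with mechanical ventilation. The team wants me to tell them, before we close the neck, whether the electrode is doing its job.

My first question is what I will actually be wrapping. The manual can assume that the sympathetic trunk is behind the carotid sheath. In a rhesus it is probably beside the vagus, and may be fused with it. If I faithfully preserve the epineurium, I could cuff them together and still get perfect impedance.

So I will open the sheath, bluntly free about 3 cm on vessel loops, and track the trunk across the whole field under magnification. Failing to find it should make me suspect fusion. If it is separate, I will dissect it clear. Otherwise I will ease open the shared covering and part the nerves, leaving the fascicles unharmed. Both contacts go on, then the anchor, and I will check that no coil holds the trunk. I expect about 2.4 ± 1 kΩ at 1 kHz.

Next I need a functional answer. Breathing is my readout, and a ventilator would mask it, so I will ask the veterinarian for propofol with spontaneous respiration. Slowing takes around 15 seconds to begin. That means 30-second trains, biphasic, at 30 Hz and 100 µs per phase, flanked by at least 30 seconds of rest.

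I will climb from 0.2 mA and calculate 100 × (rate − baseline) / baseline. I want a repeatable drop of more than 20%, and breathing may roughly halve around 1 mA. Her pulse should barely fall, which is no reason to turn up the current. If it rises, I will look for sympathetic tissue, reseat, and test again. That warning rests on little evidence, so the retest is my own check.

After about two weeks, I will try 10-second trains awake, watching nasal capnography for lower expired carbon dioxide around 0.5–1 mA and stopping if she seems uncomfortable. I will not claim purely vagal stimulation, since the vagus itself can carry sympathetic fibers.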